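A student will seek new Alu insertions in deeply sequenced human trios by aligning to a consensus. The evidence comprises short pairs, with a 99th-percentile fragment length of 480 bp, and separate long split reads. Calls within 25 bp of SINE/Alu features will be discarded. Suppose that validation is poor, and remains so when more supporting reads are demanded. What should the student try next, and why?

Model answer: The procedure recognises its target by similarity, yet removes background using a single label and a single radius. Background that is related to the target but labelled otherwise will survive, as will background detected from beyond that radius. Such errors come from sequence that is really there, so they can be well supported, and a higher threshold need not remove them.

The overlooked relatives here are 7SL RNA genes and pseudogenes. Alu evolved from this RNA, but RepeatMasker assigns it to srpRNA. The distant detections are read pairs with one end in a reference Alu, which appear discordant when their fragment length is exceptional. A 25 bp margin allows for breakpoint uncertainty only. Both sources make the families seem to carry insertions that they lack.

The student should replace the one mask with two. The first extends 200 bp either side of each 7SLRNA annotation and applies to all candidates. That width comes from experience and is not a proven optimum. The second extends 480 bp either side of every Alu and applies only where pairs are the sole evidence. It covers much of the genome, so calls with uniquely anchored long split reads, which are independent of fragment size, should be exempted from it.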